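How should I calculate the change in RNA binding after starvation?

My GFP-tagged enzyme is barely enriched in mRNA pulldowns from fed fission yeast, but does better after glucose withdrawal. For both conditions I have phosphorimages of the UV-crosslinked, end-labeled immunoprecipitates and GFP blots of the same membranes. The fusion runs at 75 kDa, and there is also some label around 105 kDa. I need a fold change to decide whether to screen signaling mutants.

The usual calculation divides counts at 75 kDa by total recovered protein, which assumes that all copies bind alike. If a scarce form at 105 kDa does the binding, you would base your screen on the wrong band.

Overlay each phosphorimage with a long GFP exposure. Accept matches only if the label needs UV and both signals are missing from untagged cells. For each matched species, use unsaturated images to calculate:

Score = (radioactivity − background) / that species' GFP signal.

Report starved-to-fed score ratios alongside each form's share of the input. A form can become more plentiful while its score stays flat, so check whether its amount and label rise together. Scores also reflect labeling efficiency, so even zero at 75 kDa would not exclude binding there.

Evidence for such subpopulations is thin, and seeing a band without UV doesn't establish that cells contained it. First rule out cleavage in the lysate, particularly for anything below 75 kDa. Suspect it if the band grows during incubation, fades with protease inhibitors or vanishes when you tag the opposite end.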